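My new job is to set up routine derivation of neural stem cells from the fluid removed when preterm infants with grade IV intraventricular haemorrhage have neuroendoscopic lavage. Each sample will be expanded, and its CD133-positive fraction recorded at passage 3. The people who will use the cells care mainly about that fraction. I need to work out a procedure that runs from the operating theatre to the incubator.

My instinct is to save every drop, but volume is a poor guide to what I am being asked for. There are really two materials here. Undiluted bloody cerebrospinal fluid, removed before the wash begins, should reach passage 3 with some two thirds of its cells expressing CD133. The wash itself would manage only a quarter or so, which is less than half as pure. Merging them would most likely leave me worse off than using the undiluted fluid.

I cannot unmix them at the bench, so my procedure has to begin with a conversation with the surgical team. I need a 50 mL syringe, clearly labelled, filled before any irrigation fluid reaches the ventricle.

After that, the work is ordinary. I can centrifuge for 10 minutes at 370 × g, put the pellet on a coated surface in neural stem cell medium, refresh it after 24–48 hours and split to 12,000 cells/cm².

I will make the separate syringe the first line of the procedure, and specify it as the sole source of each main culture.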